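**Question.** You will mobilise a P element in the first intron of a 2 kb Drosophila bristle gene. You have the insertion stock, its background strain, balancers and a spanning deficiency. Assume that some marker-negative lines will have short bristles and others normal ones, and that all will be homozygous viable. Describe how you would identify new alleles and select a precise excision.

**Model answer.** Both tasks require deciding how far from a chromosome break to look for damage. Any change beyond the chosen boundary is scored as no change, so a narrow search overestimates faithful repair.

Here, reading only the empty site could make a true bristle allele seem a background mutation, or let an altered chromosome become the control.

Even without a transposon remnant, a line may have gained or lost a few bases 1–2 kb away, probably during excision repair. For prospective controls, and mutants with no explanatory deletion, I would therefore sequence about 5 kb from homozygotes in overlapping amplicons, regardless of band size. These would cover the transcript, the promoter and at least 2 kb of each flank. Changes absent from both the insertion stock and background strain are candidates, to be confirmed by independent PCR. Deficiency crosses and rescue would test the gene assignment. I would call an excision precise only if its site is restored and the whole surrounding region matches the parent.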